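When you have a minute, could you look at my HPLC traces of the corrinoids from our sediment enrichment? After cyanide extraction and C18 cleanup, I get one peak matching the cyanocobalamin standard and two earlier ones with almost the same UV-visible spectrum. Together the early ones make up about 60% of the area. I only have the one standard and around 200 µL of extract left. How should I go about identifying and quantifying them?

I'd identify them by LC-MS/MS and quantify them against your cyanocobalamin standard. They are most likely cobamides with different lower ligands. Pseudocobalamin, factor A and factor III are good candidates, as all are common in anaerobes and typically elute before cyanocobalamin on C18.

First, overlay your existing spectra. A main band at 361 nm supports complete cyanocobamides. A shift toward 355 nm suggests cobinamide, whose two aquacyano isomers can give a pair of early peaks, while 351 nm suggests aquacobalamin from incomplete cyanation or light exposure. If you see either shift, treat 10 µL with about 1 mM KCN at alkaline pH in a fume hood and rerun it, keeping cyanide waste away from acid. Aquacobalamin will move into your standard's peak.

For MS, set aside 50 µL and inject 5 to 10 µL, using positive electrospray and a water/acetonitrile gradient with 0.1% formic acid. Look for doubly charged ions near m/z 678.3 for cyanocobalamin, 672.8 for pseudocobalamin, 679.8 for factor A and 672.3 for factor III. Their lower bases give fragments at 147, 136, 150 and 135, respectively. Ask for high resolution, because the isotope patterns of pseudocobalamin and factor III overlap, and confirm the matching peak too.

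To quantify, run a five-point standard curve at 361 nm, checking the stock with an extinction coefficient of about 28,000 per molar per centimetre. Report the unknowns as cyanocobalamin equivalents. Their absorptivities are similar, so your 60% is already a fair molar estimate, whereas MS responses vary more. Spike a parallel culture sample before extraction to estimate recovery.

If MS isn't available, co-inject with a reference extract. Spirulina tablets are a cheap source of pseudocobalamin, although a retention match alone remains tentative. Freeze the remaining extract in small, dark aliquots, and run an uninoculated medium blank if you supply vitamins, since the cyanocobalamin could be your own addition.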